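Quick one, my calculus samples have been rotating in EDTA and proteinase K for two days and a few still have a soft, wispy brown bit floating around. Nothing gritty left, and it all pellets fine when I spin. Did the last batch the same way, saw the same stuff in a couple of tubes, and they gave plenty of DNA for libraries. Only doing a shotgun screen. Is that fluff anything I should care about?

No, carry on. With the grit gone, the mineral has dissolved, and the fluff is most likely leftover organic matrix, which is common in calculus digests. Your last batch has already shown that it doesn't stop you getting good libraries, and two days is plenty.

Spin for 2 to 5 minutes at top speed and take the supernatant into your usual binding step, leaving the last few microlitres behind so the fluff can't clog a column. Freeze the pellet if you like, in case you ever want to re-extract it or try proteomics.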